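A purple ring clings to the well where a bacterial culture met the air, and a separate film coats the bottom. I've been reading that the usual biofilm assay dissolves both together, so a large ring can hide the bottom film's response to oxygen-free respiration.

My other reading concerned cells labelled as cycling before a stress. Many subsequently stop and survive better, which flatters their group and makes rest look less protective. In each case, the measurement bundles things that should have been counted apart.

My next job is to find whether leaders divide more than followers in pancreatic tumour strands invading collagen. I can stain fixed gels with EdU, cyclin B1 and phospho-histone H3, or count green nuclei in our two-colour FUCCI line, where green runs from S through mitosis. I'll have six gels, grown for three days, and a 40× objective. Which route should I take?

Green is another bundle, and a bundle's average is dragged towards no difference whenever its members disagree. S cells could be my ring, overwhelming the scarcer cells close to division. Cells also change state after being counted, as in the stress experiment, though mine may change position too. I could end up dismissing a real leader advantage.

I'll take the stains. Cells in 3D strands can make DNA at the rear, then slip forward through G2, so the position with least EdU can have most divisions. Other groups' results are mixed, and I can only suspect it in this line. I'll define G2 as cytoplasmic cyclin B1 without phospho-histone H3 and check for a tipward increase in G2/S. Pulses of 15 and 120 minutes, fixed immediately, should show whether older G2 cells sit further forward. I'll compare leaders and followers by mitotic fraction, and keep two gels for filming divisions per cell-hour.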